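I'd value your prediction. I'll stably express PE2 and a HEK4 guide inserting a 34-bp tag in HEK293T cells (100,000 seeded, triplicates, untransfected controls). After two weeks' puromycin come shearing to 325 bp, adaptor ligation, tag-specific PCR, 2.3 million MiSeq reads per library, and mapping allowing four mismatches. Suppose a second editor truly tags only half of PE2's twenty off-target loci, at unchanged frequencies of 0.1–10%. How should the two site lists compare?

I first ask what this PCR sees: any adaptor-ligated fragment carrying the tag. That includes the integrated guide cassette, which encodes the tag and would amplify even with no editing at all. Those reads run into guide and vector sequence, so I can discard them, but could they crowd out real sites? Assuming roughly ten cassettes per cell and three copies of each locus, a 0.1% site contributes about one in 4,000 tagged molecules. That is several hundred of 2.3 million reads, and even a tenfold heavier cassette burden leaves dozens.

Next I wonder whether rare sites could drop out before sequencing. A microgram of DNA holds roughly 300,000 haploid genomes, giving 300 tagged copies at 0.1%, or tens after substantial library losses. Only some seeded cells will survive selection, but editing continues as they expand. I'd expect serious dropout only with very few survivors or DNA inputs down at tens of nanograms.

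What would I see at a locus the second editor leaves alone? Mispriming could give reads, but these should also appear in untransfected cells and lack the rest of the tag joined at a guide-like nick site. They are unlikely to fill in the ten missing loci.

I therefore expect about twenty off-target sites for PE2 and about ten for the second editor, nested within PE2's list, with HEK4 itself in both. A borderline site may miss a replicate, and anything excluded by the mismatch limit is excluded for both, but the roughly twofold difference should show.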